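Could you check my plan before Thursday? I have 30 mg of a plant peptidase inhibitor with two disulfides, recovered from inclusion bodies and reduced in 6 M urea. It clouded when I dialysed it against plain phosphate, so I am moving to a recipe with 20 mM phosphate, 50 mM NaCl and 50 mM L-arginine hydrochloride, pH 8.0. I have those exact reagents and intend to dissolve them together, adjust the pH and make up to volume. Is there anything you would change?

Make the buffer just as you propose. The order of preparation matters when a recipe uses arginine free base, which takes dilute phosphate from pH 8 to around 10–10.5. That alkalinity can help keep a folding protein soluble, so in that case you would compare untitrated and titrated portions first. Your recipe and your bottle both specify the hydrochloride, which causes no such rise. A final adjustment therefore takes nothing away.

Dissolve the three components in about nine tenths of the final volume, chill to the dialysis temperature, adjust to pH 8.0 and top up. Using fresh urea solutions, bring the stirred protein down in stages on ice to below 2 M urea and no more than 0.5 mg/mL. Dialyse a small portion in the cold for about 16 hours, and give it another 6–12 hours in new buffer.

Then spin the sample, measure the protein left in the supernatant and assay its inhibitory activity, since a clear solution can contain misfolded material. A non-reducing gel will reveal disulfide-linked oligomers. If you recover enough active inhibitor, process the remainder the same way.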